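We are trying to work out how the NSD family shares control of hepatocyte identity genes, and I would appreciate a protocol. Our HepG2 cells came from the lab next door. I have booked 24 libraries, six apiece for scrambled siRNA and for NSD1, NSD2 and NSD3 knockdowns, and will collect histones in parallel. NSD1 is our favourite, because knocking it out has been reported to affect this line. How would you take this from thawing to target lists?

Find out whether your stock expresses NSD1 before committing six libraries to it. Its mRNA is nearly absent from HepG2, around a hundredfold or more below TBP. That arm would probably produce off-target hits resembling real targets, and unchanged H3K36me2 that you might blame on redundancy. Whether the reported knockout effects reflect different stocks, residual protein or artefact is unknown.

1. Obtain two independent control HepG2 RNA-seq datasets. For each enzyme and TBP, calculate parts per million: gene value × 1,000,000 / summed protein-coding values. Below roughly 1 is a warning. Ignore percentile rank, since an almost silent gene can outrank a quarter of all genes.

2. Assay your thawed cells for all three enzymes by RT-qPCR and western, next to a known positive line. Compare raw Cts with a control omitting reverse transcriptase, because percentage knockdown is unreliable near background.

3. Decide on each arm. Low RNA does not exclude protein, so retain NSD1 if a band of the right size disappears with its siRNA. Remove any undetectable target.

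4. Redistribute the libraries. If NSD2 and NSD3 pass, run six each of control, NSD2, NSD3 and the combined knockdown, topping up with control siRNA to equalise the dose. You could instead spend the freed arm on independent siRNAs.

5. Pursue NSD1 in cells that have it, or restore it in HepG2 alongside a catalytically inactive version. Other liver cancer lines may well express it, so check them individually.

6. Adjust your expectations. Without NSD1, other enzymes must supply H3K36me2, so NSD2 loss may have a larger effect. Test that inference, and remember that the targets may differ in cells expressing both.

7. Before submission, verify that each target dropped from a solid starting signal, and blot H3K36me2 against total H3. Afterwards, confirm the important identity genes by rescue or a second reagent.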